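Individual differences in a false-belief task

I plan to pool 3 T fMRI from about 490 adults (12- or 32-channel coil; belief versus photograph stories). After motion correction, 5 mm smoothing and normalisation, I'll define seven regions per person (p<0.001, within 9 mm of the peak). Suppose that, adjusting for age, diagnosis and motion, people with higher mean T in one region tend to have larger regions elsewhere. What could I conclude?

The tempting reading is that people who engage one part of the belief network strongly also devote more cortex to it elsewhere. That depends on what the two measurements contain. A T value is an effect divided by its standard error, and region size here is the number of voxels whose T exceeds a fixed threshold. A person with less noisy data will therefore have higher T values throughout the brain and more voxels passing p<0.001, even with identical underlying responses. Using different regions avoids counting the same voxels twice, but the regions still share that person's noise level.

This effect is likely to be large enough to produce the association. The 32-channel coil generally gives better cortical signal-to-noise than the 12-channel coil, and coil is not among the covariates. Smoothing and physiological noise reduce that advantage, but people scanned with the same coil also differ in physiological noise, head position and usable data. Adjusting for motion removes only part of this. Because many voxels lie near threshold, even a rough 20% change in T can appreciably change the count, and 490 participants would make a modest shared influence significant.

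Even a real difference in response amplitude, whether from attention, vascular reactivity or belief processing, would enlarge the thresholded regions without changing their true boundaries.

The supportable conclusion is therefore that activation is more detectable across the network in some people than in others. This pattern is expected from the method and does not establish a link between response strength and cortical extent. To test that link, use percent signal change estimated from independent runs, measure extent in a way less dependent on amplitude, such as fitted spatial width, and adjust for coil, data quantity and residual noise. An association that survives within each coil group would be a better candidate for a biological difference.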